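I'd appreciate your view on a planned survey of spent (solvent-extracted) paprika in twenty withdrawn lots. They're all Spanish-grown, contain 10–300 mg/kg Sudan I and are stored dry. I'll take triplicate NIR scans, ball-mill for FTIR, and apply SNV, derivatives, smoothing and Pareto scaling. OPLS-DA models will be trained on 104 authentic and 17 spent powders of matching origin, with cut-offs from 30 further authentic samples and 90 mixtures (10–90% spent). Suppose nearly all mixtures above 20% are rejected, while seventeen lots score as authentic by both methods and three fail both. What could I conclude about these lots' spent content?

Both methods detect spent paprika through changes in bulk composition. Extraction removes most of the oil, which is very roughly a tenth of the powder's mass, so the lipid C–H and ester carbonyl bands weaken relative to those of carbohydrate and protein. Your training powders match the lots in origin, and the mixtures tell you how much spent material is reliably detected.

Since Sudan I can make exhausted paprika look normal, it is worth asking whether it could make the spectra look normal too. Even 300 mg/kg is only 0.03% by mass. The dye is effective at low levels because it absorbs visible light intensely, but its vibrational bands are of ordinary strength. Replacing a fifth of a powder with spent material removes roughly two percentage points of oil, some sixty times the mass of your highest dye level. An aromatic azo dye also has the wrong band pattern to stand in for triglyceride. It could neither hide that loss nor account for the three failures.

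The results can therefore be read against your mixtures. Nearly all those above 20% were rejected, so a lot in that range would be unlikely to pass both methods. You haven't established reliable detection at lower levels, and failing a cut-off does not by itself give a percentage.

You could conclude that the seventeen lots are unlikely to contain more than about 20% spent paprika, although smaller additions remain possible. The other three probably contain a substantial amount and should be reported as screening positive. In most of these lots, then, the illegal dye was not accompanied by detectable bulking with spent material.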